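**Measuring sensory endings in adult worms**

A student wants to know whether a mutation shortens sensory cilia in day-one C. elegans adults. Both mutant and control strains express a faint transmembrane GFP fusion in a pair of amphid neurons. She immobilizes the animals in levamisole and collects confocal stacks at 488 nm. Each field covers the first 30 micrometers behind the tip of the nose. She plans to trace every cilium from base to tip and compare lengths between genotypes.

Live imaging is the right choice here. When autofluorescent gut granules hide a membrane-anchored reporter, brief fixation in 95°C water can remove nearly all their glow at 488 and 561 nm. Those granules, however, lie in the intestine, which begins behind the pharynx, well outside this field. Heating would remove nothing that interferes and could distort delicate structures. The student should acquire both genotypes with the same settings, trace the cilia through the stacks, and compare their lengths as planned, treating each animal as one observation.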